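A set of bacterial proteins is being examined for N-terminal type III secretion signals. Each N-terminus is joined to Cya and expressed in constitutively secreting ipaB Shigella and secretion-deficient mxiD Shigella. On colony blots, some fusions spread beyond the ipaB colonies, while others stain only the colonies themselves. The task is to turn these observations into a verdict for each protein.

A halo appears only when exported protein exceeds the plate's detection limit. An ipaB-specific halo therefore establishes secretion, whereas its absence fits either retention or undetected export. Proving expression cannot separate those possibilities. It follows that every fusion lacking a halo needs a more sensitive measurement: split exponential liquid cultures of both strains, concentrate the supernatants about 25-fold, and immunoblot them beside the pellets.

Concentration, however, also magnifies insignificant traces of abundant proteins. Let S and P be unsaturated supernatant and pellet intensities, and let the supernatant lane represent c times as much culture. On the pellet's scale, released protein is S/c and total protein is S/c + P. Hence:

Secreted fraction = (S/c)/(S/c + P).

This reflects secretion only if cAMP receptor protein remains in the pellet and IpaD reaches the ipaB supernatant. No threshold is validated, so run known secreted and non-secreted fusions alongside. A clear share in ipaB alone means "signal". Nothing, or a trace despite very high expression, means "no signal". Failed expression, failed controls or release from mxiD leaves the question open.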